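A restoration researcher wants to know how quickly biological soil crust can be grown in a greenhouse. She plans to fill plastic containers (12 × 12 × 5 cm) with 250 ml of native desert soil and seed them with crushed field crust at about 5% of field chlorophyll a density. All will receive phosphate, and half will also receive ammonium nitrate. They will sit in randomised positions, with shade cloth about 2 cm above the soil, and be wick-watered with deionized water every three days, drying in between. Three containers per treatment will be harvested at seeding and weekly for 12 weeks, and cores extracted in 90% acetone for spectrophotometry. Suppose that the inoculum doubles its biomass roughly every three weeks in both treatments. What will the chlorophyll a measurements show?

Chlorophyll a records every alga and cyanobacterium in a core, so airborne cells settling on open, fertilized soil could in principle be counted as growth of the inoculum. To matter, however, they would have to approach its biomass. Even at 5% of field density, each container starts with roughly tens of micrograms of chlorophyll a, equivalent to something like a hundred million cells. Arrivals from the air should be many orders of magnitude fewer. They would need to grow far faster than the crust organisms to close that gap, and drying between waterings restricts their active time while favouring the desiccation-tolerant inoculum. Their contribution over 12 weeks should be negligible.

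The measurements will therefore follow the growth of the seeded crust. With a three-week doubling time and reasonably steady pigment content per unit biomass, chlorophyll a will rise from about 5% of field density at seeding to roughly 10% at week 3, 20% at week 6, 40% at week 9 and 80% at week 12. That is about 26% per week, or 16-fold overall.

Patchiness among cores may obscure individual weekly steps early on, but the overall rise will be clear, giving an approximately straight line on a logarithmic plot. The phosphate-only and phosphate-plus-nitrogen curves will overlap within sampling scatter, and both treatments will approach field chlorophyll levels in about three months.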